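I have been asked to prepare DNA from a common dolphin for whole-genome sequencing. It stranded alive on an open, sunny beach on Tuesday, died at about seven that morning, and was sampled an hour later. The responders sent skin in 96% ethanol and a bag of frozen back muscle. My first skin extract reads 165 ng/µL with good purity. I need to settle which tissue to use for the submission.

Is there any reason to distrust the skin? There would be if the carcass had mummified, since long weathering can leave skin with plentiful but broken DNA. Deep muscle frozen at −20 °C may then give longer fragments, although not every lab finds this and I would have to compare them. But this animal was sampled an hour after death, so its skin had no time to weather. I will use skin as usual, run the routine electrophoresis trace, and submit the extract if it meets the provider's requirements.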